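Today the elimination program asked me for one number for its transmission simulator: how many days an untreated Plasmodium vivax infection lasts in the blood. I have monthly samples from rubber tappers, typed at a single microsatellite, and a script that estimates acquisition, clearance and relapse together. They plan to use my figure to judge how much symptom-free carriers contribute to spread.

A quick "mean plus or minus error" would imply that I could be wrong equally in either direction. With one marker, the script can read a 90-day infection as three 30-day episodes linked by relapses, so I expect durations too short and relapses too soon. That could make carriers look unimportant. I can't simply triple the answer, since no fixed correction exists. I'll simulate much longer infections on our schedule and refit with the same priors. Unless those are recovered, the program gets a probable minimum, plus every longer duration that reproduces my estimate.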